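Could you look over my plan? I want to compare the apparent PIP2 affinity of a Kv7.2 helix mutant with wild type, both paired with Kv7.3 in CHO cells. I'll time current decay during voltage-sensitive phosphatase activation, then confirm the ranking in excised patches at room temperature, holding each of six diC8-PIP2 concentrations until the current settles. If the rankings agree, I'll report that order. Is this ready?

Whenever one assay vouches for another, I ask whether a single fault could fool both. In yeast, for instance, death staining and colony counts both miss cells that respond by changing shape, because both score survival.

The Kv7 version arises when phosphatase decay is confirmed by receptor-driven depletion. A mutant can resist both while needing more PIP2, possibly through slow lipid exchange, and it then takes basal current and rescue by the kinase PIP5K to show the direction.

That trap requires both tests to rest on depletion. Your patches measure settled current at known concentrations, which reveals the lipid requirement however slowly the channel gets there. Agreement will therefore be real confirmation. Go ahead, fit the half-maximal concentrations, and report apparent affinity with the decay half-times alongside.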